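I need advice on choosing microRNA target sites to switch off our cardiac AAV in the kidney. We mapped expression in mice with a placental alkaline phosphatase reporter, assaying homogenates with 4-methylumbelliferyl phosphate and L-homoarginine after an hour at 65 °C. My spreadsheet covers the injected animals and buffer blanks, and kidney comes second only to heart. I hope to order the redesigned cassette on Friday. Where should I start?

Hold the order, because there may be nothing to silence. Mouse kidney's own phosphatase activity can stay high despite heat and homoarginine, and buffer blanks miss it. Assay kidneys from several vehicle-injected mice beside your treated ones, normalize to protein, and calculate the difference in means with a confidence interval. Also stain for reporter or measure its mRNA. Redesign only if an excess over vehicle has that independent support. Equally high groups with negative staining indicate background. Until you have those controls, renal expression remains unresolved.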